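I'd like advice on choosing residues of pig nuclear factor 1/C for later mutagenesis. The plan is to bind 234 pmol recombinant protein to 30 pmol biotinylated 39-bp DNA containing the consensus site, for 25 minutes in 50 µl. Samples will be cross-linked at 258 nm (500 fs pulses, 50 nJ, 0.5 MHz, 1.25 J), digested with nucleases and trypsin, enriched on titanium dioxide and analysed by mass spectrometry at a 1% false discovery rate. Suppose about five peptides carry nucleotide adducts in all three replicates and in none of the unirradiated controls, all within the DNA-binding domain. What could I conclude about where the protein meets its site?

The natural reading is that those five peptides touch the DNA. Could such intense ultraviolet light instead have joined molecules indiscriminately, or within aggregates? Excited bases are short-lived and react essentially only with residues already in contact, so at roughly 5 µM protein, chance collisions should contribute little. Aggregates would tend to scatter adducts across the protein, whereas yours recur in the same few peptides, all in the DNA-binding domain.

So the reading holds: these peptides mark parts of the DNA-contacting surface, although contacts that cross-link poorly will be missed. Mutate the adducted residues first, wherever the fragment spectra localise them, and measure binding to your consensus duplex to learn how much each contributes.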